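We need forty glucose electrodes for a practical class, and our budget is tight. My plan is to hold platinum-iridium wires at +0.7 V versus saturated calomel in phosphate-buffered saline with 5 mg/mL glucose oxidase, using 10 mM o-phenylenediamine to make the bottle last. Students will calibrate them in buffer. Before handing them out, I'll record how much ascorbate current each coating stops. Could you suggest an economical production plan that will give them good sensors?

Save on enzyme first. With 10 mM monomer, expect about 50 times less glucose sensitivity than with 300 mM. Your inspection would miss this, since both coatings stop more than 99% of the ascorbate current.

Labs don't all get the same result, so run a small trial before making forty. Grow several films at 300 mM and several at 10 mM, each for 15 minutes with your planned potential, saline and 5 mg/mL enzyme. Measure every electrode's glucose calibration slope in buffer. Then divide its current in 1 mM ascorbate by its current in 1 mM glucose. You want a steep slope and a low ratio, and blocking alone can show you neither.

At 300 mM monomer, you can reduce the enzyme to 1 mg/mL and keep about the same sensitivity and selectivity. You will give up roughly a quarter of the maximum current.

If 300 mM clearly wins your trial, make the class set with it and 1 mg/mL enzyme. If it doesn't, stay with your original bath.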